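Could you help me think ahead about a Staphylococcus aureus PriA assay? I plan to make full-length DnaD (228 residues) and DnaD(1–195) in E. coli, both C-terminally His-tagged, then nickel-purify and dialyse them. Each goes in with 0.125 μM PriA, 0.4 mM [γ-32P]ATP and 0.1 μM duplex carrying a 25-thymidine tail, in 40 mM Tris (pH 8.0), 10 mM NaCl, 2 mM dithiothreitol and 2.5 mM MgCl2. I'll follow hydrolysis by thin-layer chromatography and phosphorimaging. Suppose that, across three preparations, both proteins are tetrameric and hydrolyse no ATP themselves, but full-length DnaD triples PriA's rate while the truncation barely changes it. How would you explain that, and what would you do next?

The comparison points to residues 196–228, provided that the difference belongs to DnaD itself. One concern is the histidine tag, which adjoins the region under study and could add or obstruct a contact. Both proteins carry it, however, so the tag alone is insufficient for stimulation. To explain the result, it would have to create a threefold effect in one context or abolish it in the other. That is possible but less likely than the loss of a function along with 33 native residues, especially as histidines are mostly uncharged at pH 8.0.

A co-purifying ATPase is another possibility, but DnaD alone hydrolyses nothing across three preparations. Provided that this control contains the DNA substrate, it also covers DNA-dependent contaminants. Retained tetramer formation argues against gross misfolding of the truncation, although it does not prove that the C-terminal domain is locally intact.

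The best explanation is that DnaD stimulates PriA's ATPase and needs its last 33 residues for most of that effect, but not for tetramer formation. The tail could contact PriA directly, or it could bind DNA and help load or retain PriA, which is plausible at 0.1 μM DNA and low salt. The next step is to compare both proteins for PriA binding without DNA, by surface plasmon resonance or pull-down, and for binding to the tailed duplex. Titrating DnaD and DNA at initial rates would then separate weaker binding from lost activation: stimulation that disappears at saturating DNA would favour recruitment, while persistence would favour faster turnover. Point substitutions in the tail can locate the determinants, with a tag-cleaved pair included as confirmation.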